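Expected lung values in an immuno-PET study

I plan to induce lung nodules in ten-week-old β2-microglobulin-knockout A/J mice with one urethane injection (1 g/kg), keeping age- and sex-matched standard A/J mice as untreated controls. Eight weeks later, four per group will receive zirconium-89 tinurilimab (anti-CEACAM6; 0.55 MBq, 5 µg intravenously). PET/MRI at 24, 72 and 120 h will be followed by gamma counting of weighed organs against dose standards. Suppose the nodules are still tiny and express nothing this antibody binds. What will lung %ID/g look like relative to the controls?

With nothing for the antibody to bind, your lung counts will come mostly from tracer in pulmonary blood and interstitial fluid, so they will follow the plasma concentration. Comparing organ %ID/g directly works in ordinary, genetically matched mice because both groups clear IgG at the same slow rate. That slow clearance relies on FcRn, which rescues endocytosed IgG from degradation.

Your knockouts lack that property, because β2-microglobulin is an essential subunit of FcRn as well as of MHC class I. Standard A/J mice will recycle tinurilimab and keep it circulating with a half-life of roughly a week, whereas in the knockouts it should be roughly a day or less. Even a twofold difference in blood activity would distort your comparison, and this one could exceed tenfold by 120 h. Zirconium does stay where antibody is degraded, so the lung will retain a little, but much more should end up in the liver and spleen.

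Could leaky nodules or urethane-induced inflammation make up the difference? They would have to raise nonspecific retention across the whole lung severalfold. Tiny nodules contribute little of its mass, and acute injury from one injection should have largely settled after eight weeks, so that is unlikely.

Expect lung %ID/g to be clearly lower in the urethane-treated knockouts than in the controls, probably already at 24 h and by roughly severalfold at 72 to 120 h and in the gamma counts. That deficit will reflect genotype and say nothing about the nodules. I would use the same genotype in both arms, preferably standard A/J unless you need the knockout, in which case use untreated knockouts as controls. Count terminal blood too, but treat lung-to-blood ratios cautiously, since retained zirconium divided by very low blood activity can look like specific uptake.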